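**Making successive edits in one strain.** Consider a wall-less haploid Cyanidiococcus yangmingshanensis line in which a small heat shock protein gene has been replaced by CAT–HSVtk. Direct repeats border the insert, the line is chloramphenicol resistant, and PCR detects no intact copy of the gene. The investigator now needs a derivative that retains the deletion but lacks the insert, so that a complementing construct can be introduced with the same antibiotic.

Success depends chiefly on which drug is used to kill cells that retain HSVtk. The conventional choice, ganciclovir, is effective in Galdieria but allows marked Cyanidiococcus to keep multiplying, obscuring the few cells that have excised the insert. The appropriate substrate is 5-fluoro-2′-deoxyuridine (5-FdU), which the kinase converts into a lethal inhibitor of thymidylate synthase.

Culture the line in acidic liquid medium containing 10 µg/mL 5-FdU and no chloramphenicol. Include treated wild type and untreated cultures of both strains. These conditions were established in one haploid background, so titrate in twofold steps for a new strain or medium. Within seven days, a suitable dose kills most marked cells and spares wild type. If growth is only slowed at every dose, try another HSVtk substrate.

Continue incubating the collapsed culture, since recombinants emerge at about day 21. Isolate clones and demonstrate excision with flanking and internal PCR primers. Because kinase mutants may survive with the insert intact, also confirm chloramphenicol sensitivity before introducing the complementing construct.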